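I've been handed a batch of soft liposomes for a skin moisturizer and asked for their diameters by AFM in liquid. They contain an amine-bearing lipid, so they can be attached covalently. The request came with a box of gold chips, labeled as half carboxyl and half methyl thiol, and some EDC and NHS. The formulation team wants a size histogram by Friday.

That half-methyl coating worries me, because hydrophobic contact plus direct amide anchoring probably spreads membranes. I could get few, flattened particles at roughly half their real equivalent diameter, and no volume formula recovers burst or uncaptured liposomes. Poly-L-lysine/glutaraldehyde should keep more of them, and keep them taller. I'll give fresh mica 0.01% poly-L-lysine, 0.2% glutaraldehyde and liposomes in amine-free buffer, 30 minutes each, rinsing each time with PBS. I'm extrapolating from slim exosome evidence, so I'll check against electron microscopy and switch surfaces if the large liposomes disappear.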